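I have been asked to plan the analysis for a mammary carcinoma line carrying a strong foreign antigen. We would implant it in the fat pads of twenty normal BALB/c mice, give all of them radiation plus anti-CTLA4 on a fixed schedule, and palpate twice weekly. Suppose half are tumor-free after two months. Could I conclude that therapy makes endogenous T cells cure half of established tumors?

My measure of success is something the host might achieve unaided. Highly recognisable grafts can be eliminated while still settling in, and an empty site looks the same whatever emptied it. Here, early CD8 rejection could be credited to therapy, inflating the cure rate. I need untreated controls and confirmed growth before enrolment, and that might leave few animals.

A short gap in the attack could preserve the cohort. For antigenic pancreatic grafts, 200 µg of depleting anti-CD8, given intraperitoneally only at inoculation, can secure tumors in all mice. About three weeks later these are rich in recovered CD8 cells with exhaustion markers, probably because the tumor goes on supplying antigen. For this mammary line, I'll first compare take, growth and infiltration against an isotype control.

If depletion helps, I'll treat after blood counts recover. Counts won't guarantee normal responsiveness, since a brief block at implantation can prevent cures by this combination, although a start three weeks after anti-CD8 remains untested. I'll therefore treat undepleted tumor-bearing mice too, and stain both groups' tumor-specific cells for the residency marker CD103.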